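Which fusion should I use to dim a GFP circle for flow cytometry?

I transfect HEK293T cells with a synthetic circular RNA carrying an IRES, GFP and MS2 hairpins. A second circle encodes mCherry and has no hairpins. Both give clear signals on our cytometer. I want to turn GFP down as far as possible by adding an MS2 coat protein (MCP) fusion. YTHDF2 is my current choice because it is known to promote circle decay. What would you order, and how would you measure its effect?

Best answer: Your GFP signal reflects both how much circle survives and how well it is translated, and a bound protein could lower either. Shopping only among circle-decay factors misses very strong repressors. Expect tethered CNOT7 or DCP1A to remove about nine tenths of the output or more, although the circle has no tail or cap. YTHDF2 removes somewhat under half on plasmid-derived circles, so the gap is approximate.

Choose by measured repression, because catalysis is a poor guide. Inactive CNOT7 still represses, while DCP2, the decapping enzyme itself, cannot stand in for its partner DCP1A. Recruitment of other machinery is a plausible but unproven explanation.

1. Make MCP fusions of CNOT7 and DCP1A, plus neutral Flag-MCP, as capped, tailed mRNAs. Reserve TOB2, CNOT2, CNOT4 and ZC3HAV1 as backups, since their support comes from plasmid reporters.
2. Treat both circles with RNase R and check them by electrophoresis, as digestion only enriches circles. Avoid substituting plasmids, where effectors can also affect splicing or the linear precursor.
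3. Seed 20,000 cells per well of a 96-well plate. The next day, transfect 75 ng of effector, 12.5 ng of GFP circle and 12.5 ng of mCherry circle.
4. At 48 hours, gate on live, single, mCherry-positive cells and subtract autofluorescence. Divide GFP/mCherry with the effector by GFP/mCherry with Flag-MCP. Look for roughly 0.1 or less.
5. Confirm that raw mCherry stays steady and that a hairpin-free GFP circle escapes repression. Inactive CNOT7 (D40A) tests dependence on catalysis and must never be your negative control.
6. Determine the onset and lowest effective dose.
7. Run junction-spanning RT-qPCR before claiming degradation. Unchanged RNA suggests translational repression, although RNA trapped in endosomes can mask decay.

The evidence for synthetic circles is limited to one luciferase system, so verify the effect with your reporter, IRES and hairpin position. Long-lived GFP made before repression begins may also linger.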